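This entry is for deleting genes in mouse T cells with the OX40 (Tnfrsf4) Cre knock-in, especially with readouts in skin or its draining lymph nodes. The driver also recombines a Rosa26 reporter in the epidermis and hair follicles of healthy adults. Comparing intact mutants with littermates can therefore credit T cells with an effect that starts elsewhere.

With floxed IKK2, the error is large. Mutants develop skin lesions from about five to six weeks of age, and activated T cells accumulate in skin-draining nodes, while T cell numbers in mesenteric nodes and spleen stay normal. This looks like a T cell disease, but it is driven by deletion outside T cells. Lymphocytes speed the lesions without being required, and even wild-type T cells become activated in mutant hosts. The probable cause is loss of IKK2 in keratinocytes.

Why Cre is active in epidermis is unknown. OX40 might be expressed there naturally, perhaps briefly, or the insertion might cause ectopic expression. OX40 staining can be negative in recombined skin, so do not use it to rule out recombination.

Transmit Cre through mothers as a cheap precaution, since germline recombination can occur through fathers. This does not prevent epidermal recombination. Ear and tail biopsies contain epidermis and may give a deleted band without germline deletion, so do not discard mice on that band alone.

Before interpreting a phenotype, run quantitative PCR for your deleted and intact alleles on sorted keratinocytes, T cells and B cells from healthy Cre-positive mice and Cre-negative littermates. Deletion confined to keratinocytes and T cells means that intact mice cannot distinguish the two contributions, whereas deletion in B cells or Cre-negative littermates suggests a germline event.

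If your allele is deleted in keratinocytes, the first thing to try is transplanting mutant marrow into irradiated Cre-negative hosts. Include control marrow and the reciprocal transplant of wild-type marrow into mutants, then see whether the phenotype follows donor or host. Following the donor implicates marrow-derived cells, though not necessarily T cells. To learn whether spontaneous disease requires T cells, cross onto a Rag-deficient background and allow for later onset. Persistent disease excludes that requirement without identifying the responsible cell.

The epidermal activity is established for a Rosa26 reporter in one knock-in line. For other alleles, OX40-Cre lines or organs, include a reporter and examine your readout tissue in healthy mice. By default, measure deletion of your own allele before investing in chimeras, and use intact mice if non-T cells remain unrecombined in that tissue and, for a lymph node, in the tissue it drains.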